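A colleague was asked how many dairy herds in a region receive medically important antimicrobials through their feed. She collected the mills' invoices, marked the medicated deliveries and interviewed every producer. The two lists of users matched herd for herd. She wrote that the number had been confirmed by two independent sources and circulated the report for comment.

The word "confirmed" goes too far, because these sources share a blind spot. Veterinarians sell premixes that bypass mills, and producers may not mention those short treatments. Matching lists might omit around half the users, although that fraction is too uncertain to serve as a correction.

She should request prescriptions and sales records from all the herds' veterinary practices, link each prescription to a delivery, a practice sale or no purchase, and add the newly found buyers. Meanwhile, her count needs the words "at least" and a sentence explaining the unchecked supply route.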